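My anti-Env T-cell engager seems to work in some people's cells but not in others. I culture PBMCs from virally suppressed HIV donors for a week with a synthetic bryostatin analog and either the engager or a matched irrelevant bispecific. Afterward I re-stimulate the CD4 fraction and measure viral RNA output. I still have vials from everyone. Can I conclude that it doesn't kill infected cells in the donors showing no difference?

PKC agonists like yours can themselves blunt the later RNA response in some donors, so real killing may go unseen against an agonist-treated control. Repeat every donor with replicated vehicle and analog-only arms beside your existing pair. Divide analog-only RNA by vehicle RNA, and mark decreases exceeding replicate noise, using a cutoff chosen beforehand. In marked donors, no difference between engager and control means the question remains open. Present everyone, both combined and grouped. Evidence that this decrease predicts non-response is slight, so it never justifies dropping anyone.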